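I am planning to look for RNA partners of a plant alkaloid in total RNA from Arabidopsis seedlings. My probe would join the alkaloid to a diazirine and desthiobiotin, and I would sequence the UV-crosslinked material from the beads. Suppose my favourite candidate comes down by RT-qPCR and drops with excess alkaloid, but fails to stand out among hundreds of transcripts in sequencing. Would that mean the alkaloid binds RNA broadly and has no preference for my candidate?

I could not conclude either thing. With Ribocil in purified *E. coli* RNA, a probe tagged in advance can capture plenty of unrelated RNA without needing its ligand, and still pass target competition. At 100 µM without rRNA depletion, it can also miss the true target in sequencing, perhaps from that background or perhaps from thin read coverage. My ligand and RNA differ, so I need to check whether I have the same problem.

First I will run three pulldowns at my working dose, using the probe, the same construct without alkaloid, and DMSO. I will measure my candidate and two unrelated transcripts by RT-qPCR. If the alkaloid-free construct sits near DMSO, those transcripts show no sign of trouble. If it matches the full probe on the unrelated pair, well above DMSO, their capture is not evidence of alkaloid binding. A candidate that clearly exceeds the alkaloid-free control would still be supported.

For the search itself, I want a diazirine-alkyne probe and its alkaloid-free match, used at one concentration. I will refold 5–10 µg of RNA per sample and incubate it with probe at 37 °C for 30 minutes, protected from light. Next come 15 minutes at 365 nm and an ethanol precipitation. The click mix is 0.1 mM desthiobiotin azide, 0.5 mM CuSO₄, 2.5 mM THPTA and 5 mM sodium ascorbate, held for one hour at 37 °C. After another precipitation, I will capture on streptavidin and sequence.

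I will not trim any of that, since the two- to threefold RT-qPCR selectivity advantage with Ribocil comes from the procedure as a whole and still leaves background. About half my material could disappear in handling, so I will grow enough seedlings for the full input. I will order the alkyne pair and judge my candidate by its enrichment over the alkaloid-free sample.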